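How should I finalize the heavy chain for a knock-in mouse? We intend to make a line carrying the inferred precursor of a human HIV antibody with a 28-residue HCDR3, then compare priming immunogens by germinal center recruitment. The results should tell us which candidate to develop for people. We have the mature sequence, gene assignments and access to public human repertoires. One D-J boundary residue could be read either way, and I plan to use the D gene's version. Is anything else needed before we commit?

Settle that residue from the repertoires first, because every comparison in the mouse will inherit it. The commonest residue in unexposed people can differ from both the D-encoded and mature ones, sometimes by a wide margin. Your line could then misrepresent the cells you hope to prime. This is established at position 100p of 30-residue, PG9-like human HCDR3s, where tyrosine beats threonine and asparagine. For your antibody, check as follows.

1. Collect deep heavy-chain repertoires from several unexposed donors. Long-loop precursors can occur less than once per million sequences.
2. Revert the D and J residues that are clearly templated.
3. Write an amino acid pattern running from the D motif through the end of HCDR3. Keep the spacing, anchor the end, and accept germline or mature residues at mutated D positions. Most importantly, make the disputed position a wildcard, since allowing only your two candidates would hide a third.
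4. Search 28-residue HCDR3s without constraining the V-D junction. If matches are few, see whether neighboring lengths prefer similar residues, then try adding them.
5. Count each clonotype once per donor so that expanded clones do not dominate. A residue's frequency is its count divided by the total count.
6. Pick the most frequent residue. Make sure it recurs across clonotypes and donors and still leads when each donor is left out in turn. Report thin counts or close finishes as uncertain.

If you preselected immunogens using a residue that loses, compare their binding to two antibodies differing only there, and repeat the screen if binding differs.

This produces a workable precursor, though it has not been shown to lead to better immunogens. Your mouse will also carry just one junction, whereas natural precursors vary at many positions, and even a submicromolar binder of yours may not bind them detectably. Make the line with the commonest residue, and require binding to a diverse set of natural precursors before developing any candidate.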